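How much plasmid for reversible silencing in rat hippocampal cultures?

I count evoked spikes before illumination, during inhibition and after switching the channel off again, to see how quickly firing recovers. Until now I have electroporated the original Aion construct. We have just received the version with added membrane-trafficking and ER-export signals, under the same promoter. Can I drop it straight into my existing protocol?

Most people would keep the same DNA dose, but start with about a quarter. The added signals deliver channels to the surface more efficiently, so less plasmid can give comparable silencing. Extra expression may disturb the cells before illumination and corrupt your reference for recovery. That harm is known from one fly circuit, so check whether it applies in culture.

Compare resting potential, input resistance and spiking in unlit cells with fluorophore-only controls. If these are abnormal, exclude stray light and reduce the dose. Increase it only when they are normal and inhibition is insufficient.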